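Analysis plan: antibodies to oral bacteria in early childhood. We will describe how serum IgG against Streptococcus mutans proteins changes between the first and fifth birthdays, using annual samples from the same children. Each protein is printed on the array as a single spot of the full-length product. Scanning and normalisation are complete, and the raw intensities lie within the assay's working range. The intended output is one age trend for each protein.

Each protein's score will be its normalised log signal. Extra care is needed when several fragments are collapsed to their maximum, because a constantly bright fragment can conceal changes in its neighbours. In such designs, one checks whether the fragments track each other and averages their log signals if a flat one dominates. Our array supplies one spot per protein, so there are no fragments to compare or combine. We will therefore model the spot values against age as usual, accounting for repeated samples from each child.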